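Someone measuring a lump in a mouse's cheek naturally assumes that it is tumor. Small tumors there lie within muscle, however, and calipers span both tissues. They can report a substantial volume where there is almost no tumor.

A chemist measuring free cysteine can be similarly misled. The capping reagent pulls additional cysteine out of a reversible complex with pyruvate, and counts that too. Each number covers more than its label admits.

Consider this booking request.

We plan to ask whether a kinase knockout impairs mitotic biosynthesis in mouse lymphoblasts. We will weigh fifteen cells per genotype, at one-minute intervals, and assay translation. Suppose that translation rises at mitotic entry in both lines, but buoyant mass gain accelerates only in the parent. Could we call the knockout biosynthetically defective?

That would be premature, because weight is another inclusive number. Cells swell as mitosis begins, probably acquiring solutes that count alongside new macromolecules, as muscle counts alongside tumor. The parent's biosynthesis may be overstated, and the knockout may simply swell less.

Swelling can produce the early mitotic acceleration even when translation rises with it. We therefore ask you to reweigh both lines with vehicle and with EIPA, beginning at 10 µM. Establish that the dose prevents swelling without slowing G2 growth, and that it leaves translation unchanged in each line. Then compare their mitotic-to-G2 rate ratios under inhibition. Only a difference that remains there supports a biosynthetic defect.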